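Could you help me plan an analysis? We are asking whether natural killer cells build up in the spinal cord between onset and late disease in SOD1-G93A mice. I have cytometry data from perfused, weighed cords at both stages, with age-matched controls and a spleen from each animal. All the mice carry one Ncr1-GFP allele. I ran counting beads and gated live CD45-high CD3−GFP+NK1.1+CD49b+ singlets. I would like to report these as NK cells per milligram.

You can report them that way. The counts that need caution are those from diseased cord defined only as CD45+CD3−NK1.1+, because microglia and F4/80+ myeloid cells there can express NK1.1 too. Your events must also be positive for the Ncr1 reporter and CD49b. A microglial cell that gained NK1.1 would still fall outside your gate, so I would proceed with the standard analysis.

1. Use the spleens to confirm where NK cells fall, and apply consistent gates to the cords with the group labels hidden.
2. Calculate cells per tube as gated events multiplied by beads added, divided by beads acquired.
3. Divide by the fraction of the cord suspension that you stained, and then by tissue mass.
4. Compare genotype, stage and their interaction, treating each mouse as one replicate.
5. Show individual animals and give raw event counts, since these cells may be scarce.

Laboratories disagree about which cells account for NK1.1 staining in this model, so check your own plots without presuming that NK numbers must rise. You need no additional staining.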